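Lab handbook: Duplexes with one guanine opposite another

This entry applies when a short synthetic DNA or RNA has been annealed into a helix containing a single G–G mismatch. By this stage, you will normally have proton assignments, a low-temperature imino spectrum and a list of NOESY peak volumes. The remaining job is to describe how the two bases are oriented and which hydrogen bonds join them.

Adopt an exchanging syn–anti/anti–syn Hoogsteen pair as your working model, then test it.

1. Withhold anti restraints despite weak H1′–H8 NOEs, because exchange can broaden away the syn peak.
2. Bond only the anti imino, since a second upfield signal can come from the exposed syn imino.
3. Put N1-methylguanosine on one side, because its methyl traps that base syn.
4. Measure C8 shifts, since syn lies around 4 ppm downfield of helical anti.
5. Verify that the surviving iminos hardly shift, because a modification can impose a geometry.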